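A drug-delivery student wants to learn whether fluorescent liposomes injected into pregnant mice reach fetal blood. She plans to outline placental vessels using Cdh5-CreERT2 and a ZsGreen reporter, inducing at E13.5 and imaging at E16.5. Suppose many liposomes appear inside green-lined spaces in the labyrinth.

1. Would that demonstrate transfer to fetal blood?

No. With Ai14 and an E10.5 pulse, this driver also labels trophoblast bordering maternal blood at E12.5. Her reporter and stages need checking for the same effect.

2. How should she check?

She should stain induced Cre-positive and Cre-negative placentas for MCT1 (1:200) and Endomucin (rat, 1:100). Cre-dependent green signal in MCT1-positive, Endomucin-negative cells means labeled trophoblast.

3. Which liposomes should count as having reached fetal blood?

She should count those inside Endomucin-lined labyrinth vessels and assign those in trophoblast-lined spaces to maternal blood.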